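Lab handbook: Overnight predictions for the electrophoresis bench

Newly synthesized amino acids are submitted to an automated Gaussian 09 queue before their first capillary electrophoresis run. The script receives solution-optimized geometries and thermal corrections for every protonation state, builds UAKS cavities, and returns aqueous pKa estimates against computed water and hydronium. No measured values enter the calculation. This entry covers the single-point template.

Templates usually specify IEF-PCM, which here can overestimate pKa by about two units.

1. Use `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `ICOMP=4` in the PCM section. This compensates for electron density escaping the cavity and saves roughly half a unit to one unit of error.
2. Add `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`, and keep the basis, because larger ones usually worsen predictions.
3. Treat water and hydronium identically so that errors cancel.
4. Confirm compensation in the output, since the gain depends on it.
5. Include known amino acids, because validation is limited.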